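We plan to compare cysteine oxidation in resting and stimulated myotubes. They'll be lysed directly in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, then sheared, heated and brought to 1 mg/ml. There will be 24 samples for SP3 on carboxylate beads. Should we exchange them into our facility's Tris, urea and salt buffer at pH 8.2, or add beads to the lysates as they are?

Most people would worry first about air oxidation during the extra handling, but you block free thiols at lysis, so that needn't decide it.

What matters is that the argument for exchanging rests on behaviour in one environment, while binding takes place in another. A molecule that is soluble and repelled by a surface in water may settle on it readily once unfolded and placed in a poor solvent. Your beads and SDS-coated proteins are indeed both negative, and native albumin does withstand a lot of ethanol. During SP3, however, ethanol probably weakens detergent binding and aggregates the denatured chains, with the strong buffer damping repulsion. Reasoning from the aqueous picture exaggerates the loss severalfold, and would cost you 24 exchanges, each a chance to lose protein.

Take the second route. Even pure albumin is more than 90% captured from your MES mixture, and N-ethylmaleimide at 100 mM leaves peptide yields comparable. That doesn't mean acidity improves binding, only that this buffer works.

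Give 200 µl of lysate five minutes with 2 mg of beads in 40 µl. Add 400 µl of absolute ethanol, for about 63%, and shake for five more. After two minutes on the magnet, save the supernatant and wash the beads twice with 80% ethanol. Check one supernatant against its input on a gel. If much more than 10–20% is unbound, examine the ethanol fraction, bead amount and shearing before you touch the pH.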